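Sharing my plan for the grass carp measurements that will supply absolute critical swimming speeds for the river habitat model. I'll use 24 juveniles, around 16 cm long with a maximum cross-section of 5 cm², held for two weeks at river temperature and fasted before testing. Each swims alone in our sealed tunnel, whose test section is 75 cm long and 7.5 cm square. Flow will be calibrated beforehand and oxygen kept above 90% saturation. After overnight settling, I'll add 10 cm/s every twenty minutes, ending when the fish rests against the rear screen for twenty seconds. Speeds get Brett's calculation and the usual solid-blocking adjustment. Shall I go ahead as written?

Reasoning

Acclimation, fasting, overnight settling and high oxygen deal with the main physiological confounders. The increments and fatigue criterion are conventional, and 24 fish should give a reasonably precise mean. Each occupies 5 of about 56 cm², or roughly 9% of the section, so solid blocking is modest and already corrected. The 75 cm length gives nearly five body lengths, which allows useful room for surging forward and drifting back.

Width is less comfortable, at under half a body length. In steady swimming, the tail sweeps roughly a fifth of body length, about 3 cm, leaving around 2 cm on each side of a perfectly centred fish. That should suffice during the early steps. Near fatigue, however, carp switch to bursting and coasting, with wider tail strokes and more sideways movement. A fish only slightly off centre would then brush a wall or have to shorten its stroke.

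The part of performance most likely to be cut off is thus the final stage, which determines critical speed. A cramped fish may settle on the screen before it is exhausted, and the blocking adjustment corrects only for water accelerating around the body. Slower water near the walls could help the fish somewhat, but cannot be assumed to cancel the restriction. A shared bias might be tolerable when comparing treatments, whereas here it would pass directly into the habitat model.

The plan should therefore change in one respect, because there is a credible risk of underestimating open-water performance, although its size is uncertain. Run the same protocol in a wider section, around a body length across and similarly long. If access to one is limited, test a subset in both tunnels in balanced order before treating the narrow-tunnel speeds as absolute.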